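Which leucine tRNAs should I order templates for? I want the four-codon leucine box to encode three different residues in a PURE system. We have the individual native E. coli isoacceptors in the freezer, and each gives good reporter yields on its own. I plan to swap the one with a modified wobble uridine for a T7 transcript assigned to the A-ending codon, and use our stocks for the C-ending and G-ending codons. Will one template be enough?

Best answer: Order templates for all the competing isoacceptors. Testing tRNAs alone cannot tell you which wins in a mixture. Your native stocks will probably defend their own codons, but they can also invade the weaker transcript's codon, leaving you with nearly the sharing of a fully native set.

Pair the transcripts with hyperaccurate S12 ribosomes. Those ribosomes are unlikely to rescue your original plan: they exclude G:A wobble pairs (anticodon base first) yet tolerate C:A, so your native G-ending reader could still take the A-ending codon.

Before committing, give each transcript its own leucine isotopologue. Derivatize a sample of the pool, digest it with nuclease P1 and confirm equal charged amounts by MS. Run a reporter for each codon at about 5 µM per tRNA for 30 minutes at 37 °C, leaving out leucine and its synthetase. Correct natural isotope overlap for peptides within four daltons, then calculate share = corrected peak / sum of corrected competitor peaks.

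Give each codon to its winner and verify a combined template's product mass, repeating this with your final residues. Evidence on hybrids is thin, so measure yours alongside if you still want it.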